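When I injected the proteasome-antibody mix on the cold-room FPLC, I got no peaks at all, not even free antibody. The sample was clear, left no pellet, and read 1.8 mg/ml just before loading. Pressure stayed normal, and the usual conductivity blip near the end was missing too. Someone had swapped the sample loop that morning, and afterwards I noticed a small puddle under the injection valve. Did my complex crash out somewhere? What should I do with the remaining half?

Your sample almost certainly leaked out at the injection valve and never reached the column. The missing conductivity blip means even its buffer didn't arrive, and the puddle points to the swapped loop. A clear sample, no pellet and normal pressure give no reason to suspect precipitation.

Keep the remaining half on ice, unfrozen, while you check the system:

- Reseat both loop fittings, checking the ferrules, port assignments and loop volume. Push buffer through in the load position, where it should emerge only from the waste line.
- Switch to inject with the pump running and hold a dry tissue against the fittings, since some leaks only show under pressure. If it still drips, try the old loop, then have the valve seal checked.
- Inject 100 µl of 1 mg/ml BSA with an extra 0.5 M NaCl, using the same method. You should see both UV and conductivity peaks. If neither appears, check that the method actually switches to inject.

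Once that passes, spin your sample for ten minutes, save a few microlitres for a gel, and run it today. Fill no more than half the loop, leave the syringe in until injection, and collect fractions throughout. Before disconnecting anything, though, recover whatever is in the loop, as some of the first half may still be there.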